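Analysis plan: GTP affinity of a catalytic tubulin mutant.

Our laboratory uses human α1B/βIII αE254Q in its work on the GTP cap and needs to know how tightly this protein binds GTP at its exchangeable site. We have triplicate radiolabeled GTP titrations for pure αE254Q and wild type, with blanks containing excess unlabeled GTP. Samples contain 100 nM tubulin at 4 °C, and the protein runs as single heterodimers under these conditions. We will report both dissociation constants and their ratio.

These data arise as individual dimers exchange nucleotide with the solution, so bound label increases with free GTP until the exchangeable sites are full.

Pure αE254Q becomes misleading when it is polymerized to represent the native cap. There, a small perturbation is repeated at every dimer contact and is probably amplified, giving fast growth, curvature and too little expansion. Such work calls for a minority of Q blended with αE254N. Our samples, however, are cold, dilute, single heterodimers. They contain no lattice, and adding N would merely average the binding of two proteins. We will therefore analyze pure Q in the usual way.

After subtracting the blanks, we will fit B = Bmax·L/(Kd + L), where B is bound GTP and L is free GTP. We will calculate L by subtracting bound from total nucleotide, allowing for any unlabeled nucleotide carried in with the protein. Each replicate will be fitted separately and its residuals inspected. We will report each Kd and the mutant-to-wild-type ratio with confidence intervals.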